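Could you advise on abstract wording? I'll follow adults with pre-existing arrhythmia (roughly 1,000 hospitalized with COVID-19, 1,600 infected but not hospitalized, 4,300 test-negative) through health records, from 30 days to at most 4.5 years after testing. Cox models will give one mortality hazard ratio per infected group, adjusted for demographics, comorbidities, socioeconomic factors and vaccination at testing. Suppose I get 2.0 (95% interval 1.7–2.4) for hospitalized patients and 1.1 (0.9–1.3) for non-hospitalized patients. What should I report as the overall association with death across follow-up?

If I imagine this abstract misleading someone despite a sound analysis, my first suspect is the single hazard ratio. Excess mortality after a severe infection is often greatest early and then fades, so 2.0 could combine a larger early ratio with a smaller late one. That is quite plausible here, even with the first 30 days omitted. But it would undermine a claim that mortality is still doubled in year four, whereas you are asking for the overall association. A Cox estimate remains a useful summary of that, weighted by when deaths occurred. It would take something like a substantial reversal of the association to make it seriously misleading, and nothing given suggests one. I'd put period-specific estimates in the main text.

I also wonder about frailty that the records miss, since people admitted to hospital differ from test-negative people in ways that adjustment only partly captures. That could explain some of the excess, and it limits causal wording, but the adjusted association can still be reported as such.

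For the non-hospitalized group, the interval runs from a 10% lower to a 30% higher hazard, so I'd describe no clear association without claiming equivalence.

I would report the estimates as they stand: "Among adults with pre-existing arrhythmia who survived 30 days after testing, hospitalization with COVID-19 was associated with approximately twice the hazard of death compared with test-negative controls, averaged over follow-up of up to 4.5 years (adjusted hazard ratio 2.0, 95% CI 1.7–2.4). Infection without hospitalization was not clearly associated with mortality (adjusted hazard ratio 1.1, 95% CI 0.9–1.3)."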